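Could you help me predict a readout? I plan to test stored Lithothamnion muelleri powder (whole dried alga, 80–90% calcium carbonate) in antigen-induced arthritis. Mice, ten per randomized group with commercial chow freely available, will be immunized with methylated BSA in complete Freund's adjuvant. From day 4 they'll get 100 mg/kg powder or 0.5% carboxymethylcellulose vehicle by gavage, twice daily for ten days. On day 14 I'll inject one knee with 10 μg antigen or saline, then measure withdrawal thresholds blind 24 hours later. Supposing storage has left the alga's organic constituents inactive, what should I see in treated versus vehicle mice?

If this experiment misled me despite clean controls, the likeliest blind spot would be the mineral. The vehicle contains no calcium carbonate, so any pain relief from the carbonate would look like surviving algal activity.

I can size that from the dose. Two daily doses of 100 mg/kg provide 160 to 180 mg/kg of calcium carbonate, or about 70 mg/kg of calcium. For a 25 g mouse, that is roughly 1.7 mg a day. The same mouse eats roughly 3 to 4 g of chow containing around 1% calcium, giving it 30 to 40 mg. The powder therefore adds about 5%, comparable to ordinary variation in food intake, and calcium absorption is homeostatically regulated. Each bolus might briefly buffer stomach acid, but I see no convincing route from that to reduced knee hypersensitivity a day after challenge. The minor minerals arrive in still smaller amounts, so I would not expect them to supply an effect either.

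I also wonder whether repeated gavage stress could shift withdrawal thresholds. It could, but both groups receive the same handling, and this small quantity of suspended powder should add little discomfort.

With the organic constituents inactive, I expect treated and vehicle mice to look essentially alike. Both antigen-challenged groups should have clearly lower withdrawal thresholds than their saline controls at 24 hours, with no meaningful recovery from the powder. Saline-injected mice should stay near baseline under either treatment.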